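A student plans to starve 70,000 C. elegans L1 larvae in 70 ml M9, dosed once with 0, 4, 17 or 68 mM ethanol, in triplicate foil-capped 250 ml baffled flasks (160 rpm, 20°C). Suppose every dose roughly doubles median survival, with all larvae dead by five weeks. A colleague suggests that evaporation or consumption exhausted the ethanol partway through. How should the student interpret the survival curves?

I'll first check whether the larvae could consume it all. The lowest dose supplies 280 µmol, or 4 nmol per larva. That is about 180 ng of ethanol for an animal with only several nanograms of dry mass. At a rough oxidation rate of 1 pmol per hour, five weeks uses about a fifth of it. The highest dose provides seventeen times more, so larval consumption cannot plausibly exhaust that.

Evaporation deserves a look because the flasks are shaken for weeks and foil is not a seal. But dilute ethanol strongly favours water: at 20°C, the headspace holds roughly 0.05% of the total. Halving the dose would take over a thousand complete air changes. Some loss is plausible, but falling from 68 mM to below the effective 4 mM dose needs more than four halvings, which seems unlikely under foil.

The dose pattern helps me most. If running out determined when larvae died, 68 mM should last much longer than 4 mM under steady consumption, and four half-lives longer under evaporation. I would then expect survival to increase with dose, yet all three doses give the same doubling.

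I would read the curves as a real, roughly twofold survival benefit that is already saturated at 4 mM. The eventual deaths most likely reflect limits that ethanol cannot relieve, since it provides carbon and energy but no nitrogen or other essential nutrients. The student should report the doses as initial concentrations, and could assay the final medium to settle the colleague's question directly.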